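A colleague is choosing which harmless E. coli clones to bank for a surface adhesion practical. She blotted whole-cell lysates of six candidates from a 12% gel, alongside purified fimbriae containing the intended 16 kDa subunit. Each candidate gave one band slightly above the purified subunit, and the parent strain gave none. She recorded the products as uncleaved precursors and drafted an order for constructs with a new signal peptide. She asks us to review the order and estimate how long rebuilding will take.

The usual approach is to require alignment with the purified protein, but this assumes that the rest of the sample has no effect on mobility. Whole-cell lysate can consistently slow a small protein, as it does the fimbrial subunit CfaB. Her blot cannot distinguish that effect from an uncleaved signal peptide, so the order should wait. The reference she needs is purified protein mixed into lysate, and it belongs on the first gel of any future screen.

1. Grow the parent and candidates alike, and adjust the lysates to equal cell equivalents.
2. Check that the standard is the same mature, untagged subunit. Spiking cannot correct for a tag.
3. Add standard to some parent lysate, aiming for the candidates' band intensity, and only then add sample buffer.
4. Load the standard alone, the spiked parent, the candidates and the untouched parent next to each other.
5. Measure how far lysate displaces the standard, and repeat the run to set a tolerance. No general allowance exists, because the effect is known from only one protein and one laboratory's gels.
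6. Pass candidates whose band is level with the spiked standard and absent from the untouched parent. Note in the record that both bands may lie above the pure standard while staying near the expected mass.
7. Resolve close calls by adding standard directly to the candidate's lysate. A single intensified band favours a lysate effect, while a lasting doublet points to a real difference. Reducing the parent lysate around a fixed amount of standard offers another check, as a lysate shift should shrink.

Clones that pass give her no reason to change the signal peptide. Before banking them for adhesion work, she should confirm surface display by antibody agglutination or immunogold microscopy. Rebuilding deserves a schedule only if a real difference remains, and even then its cause needs checking.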